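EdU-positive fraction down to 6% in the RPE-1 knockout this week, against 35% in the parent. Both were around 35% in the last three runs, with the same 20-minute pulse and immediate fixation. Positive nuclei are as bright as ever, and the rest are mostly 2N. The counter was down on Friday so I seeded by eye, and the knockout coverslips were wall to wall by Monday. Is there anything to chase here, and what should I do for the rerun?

There's probably nothing to chase. RPE-1 cells arrest in G0/G1 at confluence, which fits the 2N DNA content, and the bright positives show that labelling worked.

For the rerun:

1. Start from subconfluent cultures. If the stock flask also overgrew, give it a passage to recover, since release partly synchronises the cells.
2. Count both lines, by haemocytometer if necessary. Seed about 3,000 to 5,000 cells per cm² for Friday to Monday, plus a set at half that as insurance.
3. Pulse for the usual 20 minutes, choosing coverslips matched at 50 to 70% confluence.

I'd expect about 35% again, in which case record this week's run as overconfluent. Only if sparse knockout cells stay low would I test for mycoplasma and thaw an earlier vial.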